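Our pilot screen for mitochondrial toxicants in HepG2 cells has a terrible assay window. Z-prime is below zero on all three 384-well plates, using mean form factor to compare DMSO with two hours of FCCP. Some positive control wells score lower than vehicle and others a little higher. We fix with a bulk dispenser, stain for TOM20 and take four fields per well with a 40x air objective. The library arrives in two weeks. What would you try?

I'd suspect the readout first. HepG2 cells are thick and clumpy, and FCCP can crowd rounded mitochondria into clusters that a 40x air objective merges, inflating form factor. Compare images and masks from your highest and lowest FCCP wells with DMSO, and plot plate heatmaps.

If fragments are merged, add top-hat filtering and local thresholding, try texture features, and seed on collagen for 50 to 60% confluence. If DMSO cells look fragmented or cells are missing, suspect fixation, and slowly dispense warm formaldehyde into the medium to 4% final. Stripes on the heatmap implicate the dispenser. If FCCP cells remain tubular, use fresh stock and check mixing and dose, since serum reduces its potency.

This week, run one plate with 1 to 30 µM FCCP at 30 and 120 minutes and two densities, comparing hand and dispenser fixation. Take nine fields, confocal if available, and summarise each well by its median cell. Then confirm the best condition on three plates.

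If Z-prime still won't reach about 0.3 to 0.5, screen live with roughly 20 nM TMRM and Hoechst, keeping TOM20 for hits. I'd pilot that in parallel now, as it usually gives a much wider FCCP window, although it misses toxicants that don't depolarise.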